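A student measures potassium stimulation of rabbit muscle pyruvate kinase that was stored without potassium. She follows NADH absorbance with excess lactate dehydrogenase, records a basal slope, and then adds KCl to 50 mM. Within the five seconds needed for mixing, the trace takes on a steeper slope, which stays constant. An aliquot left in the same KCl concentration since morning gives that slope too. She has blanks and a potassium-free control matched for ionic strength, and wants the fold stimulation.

**1. When can adding an activator during the assay give too small an effect?**

This happens when activation takes about as long as the measurement, or longer. Putrescine appears to act that slowly on Trypanosoma brucei S-adenosylmethionine decarboxylase, despite millimolar concentrations. For that enzyme, samples with and without activator are held for about two hours at 37°C before receiving substrate, a treatment that reportedly spares basal activity.

**2. Does this student need a similar wait?**

She does not. Her enzyme reaches its new rate during mixing, and hours of contact with potassium produce nothing more. Those observations establish that activation is complete, which the high concentration alone could not do. An added warm incubation would cost time and might cost activity.

**3. How should she calculate the answer?**

She should fit the straight portion of each trace, subtract the blank slope, and correct for any difference in dilution. Fold stimulation is the corrected slope with potassium divided by the corrected slope of the matched control. The NADH extinction coefficient and path length cancel.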